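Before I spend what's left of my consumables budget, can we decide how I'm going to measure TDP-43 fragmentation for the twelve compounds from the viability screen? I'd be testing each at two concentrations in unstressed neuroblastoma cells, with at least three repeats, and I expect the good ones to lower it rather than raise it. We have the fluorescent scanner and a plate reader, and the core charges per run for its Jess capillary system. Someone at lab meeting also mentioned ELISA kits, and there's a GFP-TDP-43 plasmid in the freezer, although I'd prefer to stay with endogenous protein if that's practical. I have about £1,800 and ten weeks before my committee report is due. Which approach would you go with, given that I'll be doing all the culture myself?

I'd use endogenous westerns on your fluorescent scanner with Abcam ab57105. The popular Proteintech 10782-2-AP can miss the basal 35 kDa fragment, hiding any decrease. This varies between labs, so pilot first, ideally alongside a borrowed aliquot of 10782-2-AP.

- Spend two weeks and about £500 comparing vehicle with staurosporine (1 µM, 4 hours), using cleared RIPA lysates, ab57105 at 1:1,000 and an anti-mouse secondary.
- If the basal band is measurable at half loading, screen unstressed. Otherwise, try high-sensitivity chemiluminescence with a C-terminal antibody, then a mild stress, with Z-VAD-FMK as a control for reduced cleavage.
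- Allow five weeks and £900 for the 72 samples, roughly nine gels with vehicle on each. Use the rest to confirm hits in whole-cell SDS lysates, since aggregation also lowers the soluble fragment.

Standard ELISAs can't distinguish fragments from full-length protein, and Jess is worthwhile only if a trial run detects them affordably. Keep GFP-TDP-43 as your fallback.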